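When can something you have shut down be counted as zero? Soil microbiologists irradiate soil, add a bacterium and credit it with every colony they later recover. Yet resistant organisms can survive in dry soil and multiply once it is wetted, so that a tiny remnant may swell the final count.

Biochemists make a similar assumption when they enclose the clot-dissolving enzyme tPA in certain freeze-dried lipid vesicles. They expect it to register only once detergent opens them. Although shielded from proteins, it already cleaves small test substrates, and so is scored as lying outside. The mechanisms differ, but both measurements treat a partial block as a total one.

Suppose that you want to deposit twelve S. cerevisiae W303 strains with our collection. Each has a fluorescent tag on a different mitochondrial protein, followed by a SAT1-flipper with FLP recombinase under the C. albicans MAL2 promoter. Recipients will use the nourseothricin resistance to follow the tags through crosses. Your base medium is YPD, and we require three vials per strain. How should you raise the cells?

Your counterpart to the radiation or the vesicle wall is glucose, which is supposed to keep the recombinase from cutting out the cassette. In S. cerevisiae this promoter leaks. Cells that lose the marker can then multiply in drug-free broth, like the soil survivors, and end up in your vials. In nourseothricin broth these strains grow poorly, probably because excision keeps producing sensitive cells, and you could discard a good strain as a false positive.

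Soil can be sterilized again, but your recombinase has to stay in the strain. The way round comes from experience with this cassette, which supports growth on selective plates. Please streak on YPD agar with 10 or 75 µg/mL nourseothricin, using a concentration that stops the parent. Allow two to three days at 28–30 °C, then spread one colony into a 2 × 2 cm patch on fresh selective agar, adding patches as needed. After one to two days, scrape directly into 15% glycerol and freeze at −80 °C. Mark the vials for revival on selective agar.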